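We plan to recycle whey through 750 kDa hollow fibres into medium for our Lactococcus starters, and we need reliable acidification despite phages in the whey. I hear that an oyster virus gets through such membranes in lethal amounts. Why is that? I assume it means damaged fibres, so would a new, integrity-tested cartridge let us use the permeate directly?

About 5% of OsHV-1 genomes do pass, which is acceptable for concentration but kills injected susceptible oysters. Ordinary variation in pore size is a plausible reason, with a leak another candidate, so a new cartridge may change nothing.

Following 750 with 500 kDa prevents the oyster deaths and deserves a trial with phages. Filter full-strength whey, compare volume-matched fractions by qPCR, and replace oyster injections with plaque and acidification assays on your starters, including feed and sterile-medium controls. Keep the permeate out of starter tanks until it tests noninfectious.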